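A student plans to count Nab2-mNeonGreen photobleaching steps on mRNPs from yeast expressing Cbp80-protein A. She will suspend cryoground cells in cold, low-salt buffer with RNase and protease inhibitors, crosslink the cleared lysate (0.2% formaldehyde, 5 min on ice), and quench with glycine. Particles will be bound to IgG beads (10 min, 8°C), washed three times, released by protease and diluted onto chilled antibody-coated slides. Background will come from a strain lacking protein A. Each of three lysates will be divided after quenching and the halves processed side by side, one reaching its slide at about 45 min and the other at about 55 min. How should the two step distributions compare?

The halves share their growth, grinding, crosslinking and quenching, so any systematic difference must arise during ten extra cold minutes, about a fifth more handling time.

The main candidate is loss of Nab2, through dissociation or RNA cleavage. Formaldehyde at 0.2% is roughly 70 mM, far above the reactive groups in a dilute lysate, so it should not run out, although five minutes on ice will leave many contacts unfixed. Those contacts must hold by affinity. As a rough calculation, a retention half-life of three hours would cost 4% of the remaining Nab2 in ten minutes, and one hour would cost 11%. A particle averaging three copies would thus lose about 0.1 to 0.3 of a copy, and the observed shift would be smaller because completely dark particles drop out of the count. A shift approaching a whole step needs a half-life of roughly 15 minutes or less, in which case nearly 90% would already have gone by 45 minutes. Loosely held molecules will mostly have left both halves during the washes, while those remaining are crosslinked or slow to dissociate. Cold, low salt, inhibitors and the removal of nucleases by washing all favour that stability.

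Changes in the opposite direction could come from continued crosslinking or fluorophore maturation. Glycine in excess consumes the formaldehyde, and washing removes the remainder, so little further fixation can occur. mNeonGreen matures in roughly tens of minutes or less at growth temperature, so most is already fluorescent at harvest, and ten chilled minutes should add perhaps a percent. Neither effect could appreciably move the histogram.

The two step distributions should therefore be essentially the same in shape, mode and mean, with any slight loss in the later half falling within ordinary slide-to-slide scatter. Agreement would show that this timing difference is tolerable, although it would not measure losses that occurred earlier in both halves.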